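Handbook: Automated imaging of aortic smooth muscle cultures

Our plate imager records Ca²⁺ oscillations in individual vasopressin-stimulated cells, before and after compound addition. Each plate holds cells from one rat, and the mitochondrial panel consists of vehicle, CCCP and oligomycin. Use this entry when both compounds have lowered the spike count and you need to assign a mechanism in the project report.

The usual approach treats matching effects as evidence of ATP shortage. However, oligomycin keeps the respiratory chain reduced, favouring reactive oxygen species (ROS) that can suppress oscillations themselves.

1. Run vehicle, 1 µM oligomycin (20 minutes) and 1 µM CCCP, each with and without 10 µM MitoTEMPO. This mitochondrial antioxidant matters most, because it can separate effects that look identical.
2. Measure total ROS and superoxide in sister wells, since superoxide probes alone can miss the rise.
3. Divide each F/F₀ trace by its asymmetric least squares baseline to separate spikes from sustained influx.
4. Calculate inhibition as 1 − after/before and compare it with and without antioxidant. Count rats as replicates, because wells share a donor.
5. Report an oxidative contribution if only oligomycin's inhibition eases. CCCP then probably acts through depolarization, which you should confirm with TMRE. Relief of both suggests ROS as a shared cause.
6. If inhibition persists, verify that the ROS rise was prevented and assay ATP, because failed rescue alone proves little.

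Findings differ between laboratories, so establish the extent of rescue in our cultures.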